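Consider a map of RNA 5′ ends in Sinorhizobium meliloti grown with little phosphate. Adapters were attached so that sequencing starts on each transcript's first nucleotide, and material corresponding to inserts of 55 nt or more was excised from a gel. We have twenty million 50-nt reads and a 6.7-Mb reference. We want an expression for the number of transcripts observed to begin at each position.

The natural first estimate counts whole reads aligning at each position. To see what it omits, follow an insert of length L. Its read contains min(L, 50) genomic bases, followed by adapter whenever L < 50. More than a few adapter bases defeat end-to-end alignment. Gels do not enforce their nominal cutoff, so this can affect about half the reads. A site with N reads, of which a fraction f is rejected, therefore scores N(1 − f). Because f varies among loci, rescaling cannot restore N.

The start coordinate survives in the prefix, however. Measure adapter content, trim only the 3′ side, and realign. Shorten remaining failures one base at a time until they match exactly.

A k-base prefix has 4^k possible sequences and 2G possible placements, giving 2G/4^k chance matches. With G = 6.7 million, that is 0.05 at 14 nt, so stop around 14–16 nt and check with shuffled reads.

The count for each position, strand and length is then Σ(1/n) over its reads, where n is a read's number of equally good placements. Keep lengths separate, calling inserts short only where adapter follows.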